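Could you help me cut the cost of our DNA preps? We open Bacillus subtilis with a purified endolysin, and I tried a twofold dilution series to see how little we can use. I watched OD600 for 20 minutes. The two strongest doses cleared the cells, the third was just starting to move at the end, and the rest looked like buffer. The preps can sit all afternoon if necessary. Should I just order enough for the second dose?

Hold the order until you have rerun the series for at least three hours. Dilution lengthens the quiet period before lysis, and your third dose seems to have been just emerging from it. Weaker doses may still clear well within your afternoon.

Set up cells at around OD 0.6, including some without enzyme, because Bacillus can lyse unaided. Take a reading per minute and mix briefly every five. Three hours is a rough guide drawn from a different enzyme, so keep going if wells are still clearing.

Correct for the untreated decline, then fit the curves that finish with OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)]. A1 and A2 are your top and bottom levels, t0 is the midpoint, and τ describes the spread. For each dose, write down both the lag, t0 − 2τ, and the fastest rate, (A1 − A2)/(4τ). If clearing begins instantly, take the steepest slope and leave the lag unresolved.

Choose the lowest dose whose raw trace bottoms out within your schedule, then confirm its DNA yield.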